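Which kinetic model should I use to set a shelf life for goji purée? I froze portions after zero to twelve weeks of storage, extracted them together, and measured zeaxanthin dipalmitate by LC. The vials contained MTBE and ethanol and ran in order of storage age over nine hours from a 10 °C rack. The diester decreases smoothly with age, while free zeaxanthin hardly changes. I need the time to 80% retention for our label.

Normally you would fit log concentration against storage time, but here storage time rises together with time in the rack. A cold vial can lose about a tenth of its diester signal per hour, probably through crystallization, even with MTBE. That alone could draw your curve and make the shelf life much too short.

Let a late vial reach room temperature, mix it well, and reinject it. If the diester rebounds, precipitation is the likely explanation. The rate is too uncertain for a borrowed correction factor, so get new data.

Extract retained purée with 0.1–0.2% butylated hydroxytoluene as your defense against oxidation. Redissolve the dried extracts just before analysis and, above all, **run them from a rack at 20 °C**. Verify that setting beforehand with nine hours of hourly injections of the most concentrated extract. A line fitted to area versus hours gives percent hourly drift as 100 × slope / intercept.

When that is negligible, run the storage ages in shuffled order. If the decay then proves first order with rate constant k, your answer is ln(1.25)/k.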